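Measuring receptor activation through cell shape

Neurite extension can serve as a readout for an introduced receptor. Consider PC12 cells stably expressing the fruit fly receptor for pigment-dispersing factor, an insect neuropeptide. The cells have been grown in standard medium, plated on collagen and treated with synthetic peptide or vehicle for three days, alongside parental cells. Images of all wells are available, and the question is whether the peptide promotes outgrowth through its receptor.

An introduced receptor can raise background growth when the host supplies its ligand. This apparently happens with the D1 receptor in dopamine-releasing PC12 cells, which are therefore grown with an antagonist and assayed under reserpine. Here, however, the ligand is an insect peptide that rat cells do not produce, so neither blockade nor depletion is called for. Analyze the existing images in the usual way. Subtract mean neurite length per cell in vehicle from that in peptide, estimate uncertainty across independent cultures, and confirm that parental cells lack the response.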